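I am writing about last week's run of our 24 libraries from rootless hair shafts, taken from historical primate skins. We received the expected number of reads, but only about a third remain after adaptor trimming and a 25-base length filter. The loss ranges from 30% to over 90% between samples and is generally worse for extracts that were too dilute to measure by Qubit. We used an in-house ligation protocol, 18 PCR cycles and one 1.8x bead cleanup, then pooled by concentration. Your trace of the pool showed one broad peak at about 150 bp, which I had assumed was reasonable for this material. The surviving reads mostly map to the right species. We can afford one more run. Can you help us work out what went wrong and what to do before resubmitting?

Most likely, the pool was dominated by adaptor dimers and very short inserts. Adaptors contribute roughly 120 to 140 bp, so a 150 bp peak leaves little insert. Low input favours dimers, a 1.8x cleanup retains them, and pooling by concentration counts them as library.

1. Retrim the existing reads without a length filter. Inserts near zero indicate dimers, whereas a spread from 10 to 24 bases suggests highly degraded DNA, which is common in hair. Check duplication too.
2. Run individual library traces. For those with useful inserts, select by gel or Pippin from your empty adaptor length plus about 25 bp. Stricter bead cleanups are easier but sacrifice short inserts.
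3. Remake the worst or most duplicated libraries if material remains, ideally with a single-stranded method. Titrate the adaptor down, set cycles by qPCR and include a blank. Size selection cannot restore missing complexity.
4. Quantify by qPCR and repool according to expected usable reads, leaving out libraries still dominated by dimers.

Eighteen cycles may have produced heteroduplexes that hide dimers at larger apparent sizes, so do one reconditioning cycle with fresh reagents before size selection. Please send us the new traces before the final run, and consider a small spike-in first to confirm the improvement.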